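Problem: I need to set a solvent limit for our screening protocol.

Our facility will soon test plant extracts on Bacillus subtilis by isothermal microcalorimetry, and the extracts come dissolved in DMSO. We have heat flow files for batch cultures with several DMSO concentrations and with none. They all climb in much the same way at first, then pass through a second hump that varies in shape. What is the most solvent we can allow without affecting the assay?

The changing second hump is the clue. It suggests that DMSO acts on a later metabolic phase, which the early climb cannot reveal. Even matching climbs are inconclusive, because a higher maximal rate can mask poorer nutrient affinity. A limit based on them could let solvent effects pass for extract activity.

1. Replot each file as heat flow P against accumulated heat H. Differences due only to delay will vanish.

2. Cut the curves into consecutive phases, guided by peaks and shoulders. Drop transitions and late stress tails. Do not restart H or sum the phases.

3. Model each piece as P = r0·H·(H0 − H)/(H0 − H + Hf). Here r0 is the rate with saturating nutrient, H0 is the heat at which nutrient would run out, and a larger Hf means poorer apparent affinity. For a substantial inoculum, add its heat equivalent to the leading H.

4. Read the peak (Hm, Pm). Step s between 0.5 and 1, computing H0 = Hm/s, r0 = (Pm/Hm)·s/(2s − 1), and Hf = Hm·(1 − s)²/[s(2s − 1)]. Keep the smallest residuals, trying neighboring peak positions too.

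5. Look for a residual standard deviation under about 1.5% of peak power and a first-phase starting slope matching r0·H0/(H0 + Hf). Vary the range and peak height, since later phases can be less stable. Near s = 0.5, rate and affinity are inseparable, and phases peaking earlier should be left unfitted.

6. For every phase, plot y = x·r0,DMSO/r0,control against x = Hf,control/(Hf,control + Hf,DMSO), connecting rising concentrations. The control sits at (0.5, 0.5). A vertical drop shows lost maximal rate, a path toward the origin shows lost affinity, and a level path shows compensation. Any y above 0.5 indicates stimulation.

7. Allow the highest concentration up to which both coordinates, in all phases, stay within the scatter of replicate controls.

This analysis rests on limited evidence from metals, so confirm your solvent limit with fresh cultures.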